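A baseline that already leans towards the effect under study makes that effect look small.

A fungal geneticist, for example, may put a gene under a switchable promoter and compare cells with the switch on and off. Yet the "on" cells can already be defective, possibly because they lack normal regulation or a second gene copy. Switching off then reveals only part of the gene's contribution.

Similarly, solvents used to deliver an anti-infective drug to mice can curb bacterial growth and inflammation by themselves. Solvent-only animals are partly treated, and the drug's advantage narrows. In both cases, the comparison omits whatever the control has already done.

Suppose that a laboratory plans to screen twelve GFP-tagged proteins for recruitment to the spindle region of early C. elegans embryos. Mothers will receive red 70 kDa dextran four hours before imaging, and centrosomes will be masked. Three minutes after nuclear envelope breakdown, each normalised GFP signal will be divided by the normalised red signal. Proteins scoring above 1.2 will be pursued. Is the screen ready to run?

Every score rests on a single reference whose neutrality is assumed, so any behaviour it shares with the candidates will be removed from their results. Dextran occupies the position of the "on" strain and the solvent group, and it too is off baseline: it accumulates in the spindle region after breakdown. If it rose 1.4-fold, a protein enriched 1.6-fold would score 1.14 and be wrongly rejected.

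The screen needs a tracer of different chemistry. Dextrans of different sizes accumulate at nearly the same time, whereas polyethylene glycol (PEG) does not accumulate. The evidence is limited and the mechanism unknown, so validate the replacement. Inject nonreactive rhodamine-PEG, taking 20–40 kDa as a starting estimate, and wait at least three hours. Its spindle-to-cytoplasm ratio should begin low and level off near one, matching free GFP in separate embryos. Divide by it only after that plateau, and report uncorrected values beside the scores.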